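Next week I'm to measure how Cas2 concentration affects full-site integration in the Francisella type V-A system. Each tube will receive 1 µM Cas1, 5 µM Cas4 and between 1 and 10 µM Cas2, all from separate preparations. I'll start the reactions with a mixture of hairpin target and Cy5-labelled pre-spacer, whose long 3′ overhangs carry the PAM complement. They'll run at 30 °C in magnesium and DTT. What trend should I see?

I'm varying something that acts at the end of a pathway, while assuming that the beginning runs freely in the same mixture. Should any constant ingredient block the beginning, every point in the series will be starved of substrate, and the variable will seem irrelevant.

My constant ingredient is Cas1, and the pathway begins with Cas4 shortening the overhangs. From type I work I might expect Cas1 to stimulate that. In fact, with these separate proteins, 1 µM Cas1 abolishes cleavage by 5 µM Cas4, even with the PAM complement present. It may change Cas4 or simply keep it off the DNA. So I expect no detectable product across the series, which would tell me nothing about Cas2.

The trimming has to happen before Cas1 enters. I'll treat one batch of pre-spacer, at about 10 nM, with roughly 5 µM Cas4 alone for 30 minutes at 18 °C, having first checked that this leaves shortened DNA and doesn't destroy it. I'll split that batch, then add Cas1, 150 nM hairpin and each dose of Cas2 for 30 minutes at 30 °C. With trimmed DNA to work on, the tubes with excess Cas2 should favour full-site products.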